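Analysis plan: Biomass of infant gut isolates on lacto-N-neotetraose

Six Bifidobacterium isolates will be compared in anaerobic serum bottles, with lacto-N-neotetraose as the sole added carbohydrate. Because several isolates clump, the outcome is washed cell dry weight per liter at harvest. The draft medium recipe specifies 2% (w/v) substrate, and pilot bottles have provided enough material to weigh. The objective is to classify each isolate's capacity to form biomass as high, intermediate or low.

The natural first analysis would compare mean dry weights at 2%. However, biomass can decline at higher oligosaccharide concentrations, and weighing cells will register that loss just as turbidity does. An understatement approaching half could change an isolate's class.

Classification will therefore rest on a concentration series of 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% for every isolate. Each level will have three biological replicates with identical inoculum and medium strength, alongside lactose and no-sugar controls. Companion bottles will be harvested over about 72 hours to distinguish a temporary plateau from the final yield.

We will plot blank-corrected dry weight against concentration and verify each maximum in an independent batch. Shortfall will equal 1 − (dry weight at 2% / peak dry weight). The report will give both weights, the peak concentration and whether the class differs between them.

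Support for this decline is thin, and its mechanism is unknown. We will therefore assume no shared optimum and apply no fixed correction. Any decline will prompt pH and residual sugar measurements before acidification is proposed as its cause.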